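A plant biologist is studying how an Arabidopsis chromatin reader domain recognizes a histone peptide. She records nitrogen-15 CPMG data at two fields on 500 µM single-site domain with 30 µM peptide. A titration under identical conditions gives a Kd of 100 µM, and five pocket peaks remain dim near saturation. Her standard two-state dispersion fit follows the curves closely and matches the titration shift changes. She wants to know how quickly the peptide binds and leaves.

Such data arise because each domain switches between free and bound states with different chemical shifts, causing dephasing that rapid refocusing pulses suppress. If the complex also switches among conformations, magnetization decays faster during each bound visit, and peaks can stay dim at saturation.

**1. Why should she question a fit that looks so good?**

The standard fit gives both states one R2. It accommodates extra bound-state relaxation by lowering the bound fraction, pB, which can inflate Kd roughly tenfold without spoiling |Δω|. The dim peaks are her warning. She should allow for leftover free-bound broadening and see whether warming restores them, which would support an exchange origin.

**2. How should she obtain the rates?**

She takes Kd from fast-exchanging titration peaks or full lineshapes. With total domain P and peptide L, S = P + L + Kd = 630 µM, so pB = [S − √(S² − 4PL)]/(2P), or about 0.050. Holding this fixed, she fits both fields with the Bloch-McConnell equations. Free and bound R2 float separately for each residue and field, alongside one shared kex and one |Δω| in ppm per residue. Then koff = (1 − pB)kex and kon = koff/Kd. She repeats the fit across the uncertainties in Kd and concentrations.

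**3. How should she check and report the outcome?**

She inserts the standard fit's pB into Kd = (1 − pB)(L/pB − P) and compares the answer with 100 µM. This matters because the tenfold figure rests on little evidence. The constrained fit should have equal or slightly better χ², retain the shift agreement, and put large bound R2 values on the dim residues. Its agreement with the titration Kd is imposed. She reports both off-rates, since the standard kex may absorb the R2 difference, and treats bound R2 as an effective value that can also absorb concentration errors.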